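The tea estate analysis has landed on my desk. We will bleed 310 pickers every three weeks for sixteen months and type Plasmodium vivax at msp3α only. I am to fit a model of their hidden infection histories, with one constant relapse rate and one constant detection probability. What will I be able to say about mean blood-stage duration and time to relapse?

One marker, with constant relapse and detection, is the setup in which this model underestimates both times in simulated vivax cohorts. So I'll simulate a few cohorts using our schedule, detectability and fitted duration shape, at my estimated duration and at roughly triple it, then refit with the same priors. Recovery of both times in both scenarios permits ordinary reporting. Big misses in both directions mean poor identification and no bound. If the answers come back short, I'll label mine probable lower bounds, since the truth could lie well beyond my credible intervals.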